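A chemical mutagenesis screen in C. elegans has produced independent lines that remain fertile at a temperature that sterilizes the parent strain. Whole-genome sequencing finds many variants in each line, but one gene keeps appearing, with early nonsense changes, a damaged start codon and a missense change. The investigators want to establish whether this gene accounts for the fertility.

These alleles were recovered only because their carriers reproduced in the heat. The appropriate test follows from that filter.

1. Mutagenesis generates alleles with absent, reduced or altered activity, and the screen keeps whichever ones help.
2. Annotation cannot reliably separate those classes. A downstream start, for example, can allow some protein to be made.
3. If complete loss helps, the screen returns stops and start losses. If partial loss helps but complete loss harms, it can still return stops and start losses, namely those that retain activity.
4. Similar mutation lists are therefore compatible with opposite deletion phenotypes. A related stress or reporter cannot settle the matter, since partial and complete loss may affect it alike.

It follows that the observed changes must be tested. Introduce several individually at the parent's native locus, including the missense change and an apparent null. Compare homozygous reconstructions, original mutants and the parent at the screening and normal temperatures. Matching the original mutant shows sufficiency. Include a deletion only as a comparator. It will often agree, but its sterility would not exclude the gene.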